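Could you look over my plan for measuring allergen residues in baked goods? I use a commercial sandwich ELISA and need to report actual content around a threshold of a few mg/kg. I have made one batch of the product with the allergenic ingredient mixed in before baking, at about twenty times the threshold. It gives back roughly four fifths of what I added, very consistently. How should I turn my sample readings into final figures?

Make more batches first, because yours establishes recovery only at its own concentration. With baked egg, four fifths can shrink to two fifths at a few mg/kg while replicates stay consistent, so your factor could halve the true answer. Whether your allergen and kit behave likewise needs testing. Bake a blank and batches at 0.5, 1, 2 and 5 times the threshold, calculated on finished weight. Extract them repeatedly with your samples, plot mean reading against known content, and read each sample between the two points enclosing it.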